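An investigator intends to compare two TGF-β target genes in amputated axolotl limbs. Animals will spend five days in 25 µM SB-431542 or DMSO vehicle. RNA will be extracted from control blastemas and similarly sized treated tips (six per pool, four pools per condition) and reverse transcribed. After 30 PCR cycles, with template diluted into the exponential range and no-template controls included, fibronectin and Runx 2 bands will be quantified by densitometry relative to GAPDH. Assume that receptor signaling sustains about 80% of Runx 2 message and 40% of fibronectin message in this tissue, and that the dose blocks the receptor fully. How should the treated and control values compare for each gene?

Both genes should be lower in treated tips, with Runx 2 falling further. Relative to GAPDH, Runx 2 should be about 20% of its control value, a fivefold reduction, and fibronectin should be about 60% of control, a roughly 1.7-fold reduction.

A full receptor block removes the share of each message that depends on signaling and leaves the share maintained by other inputs. Five days should be ample for most existing transcripts to turn over, so the levels should be near their new steady states. Fibronectin should thus remain a clear band, while Runx 2 becomes faint compared with its own control.

Thirty cycles could hide these differences if the reactions reached a plateau, since unequal starting amounts would then give similar bands. Here, however, the template has been diluted into the exponential range, where product remains proportional to input. Dividing by GAPDH corrects for differences in the amount of cDNA, and the no-template controls check for reagent contamination. Each gene is compared with itself across conditions, so differences in primer efficiency or product length between genes largely cancel.

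Densitometry is only semiquantitative, so the four pools per condition will scatter around these values. The Runx 2 decrease should be obvious, whereas the smaller fibronectin decrease will be more sensitive to that scatter. The expected treated-to-control ratios are about 0.2 for Runx 2 and 0.6 for fibronectin.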